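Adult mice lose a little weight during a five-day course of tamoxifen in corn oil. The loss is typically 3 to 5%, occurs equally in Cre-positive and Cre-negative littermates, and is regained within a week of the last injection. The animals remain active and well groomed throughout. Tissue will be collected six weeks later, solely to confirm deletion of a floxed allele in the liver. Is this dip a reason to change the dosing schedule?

No, keep the schedule. A 3 to 5% dip that recovers within a week is common with tamoxifen in oil, and equal loss in Cre-negative littermates points to the treatment rather than the deletion. It won't compromise a check of liver recombination six weeks later.

Carry on weighing daily during dosing and until they recover, and put moistened chow on the cage floor if you'd like to soften the dip. I'd only revisit the schedule if losses approached 10%, continued after dosing, or came with hunching or lethargy, following your protocol's limits. At collection, take some Cre-negative liver as the unrecombined control.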